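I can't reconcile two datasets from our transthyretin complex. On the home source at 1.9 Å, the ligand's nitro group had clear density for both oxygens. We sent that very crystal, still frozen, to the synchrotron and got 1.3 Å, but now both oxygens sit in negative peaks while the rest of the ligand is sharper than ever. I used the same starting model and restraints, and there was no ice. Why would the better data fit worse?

This is most likely radiation damage to the nitro group. Nitro groups readily capture electrons generated by X-rays, even at 100 K, and can be reduced and lose oxygen density long before diffraction fades. The synchrotron probably delivered a much larger dose, so you have a sharper picture of a ligand that changed during collection.

To check, reprocess just the earliest frames that give reasonable completeness and compare them with the last. Oxygen density that fades with dose settles it. You can also calculate an Fo(home) minus Fo(synchrotron) map to 1.9 Å, which should show positive peaks on those oxygens. Damaged Asp and Glu carboxylates would support this, although the nitro group may go first. RADDOSE-3D will estimate the dose from the beamline parameters.

If early and late maps look alike, the damage may have happened very early, but also consider a rotated or disordered nitro group. That usually gives positive peaks beside the negative ones, and calls for a looser torsion restraint or a second conformer. Since transthyretin's sites usually lie on a crystallographic twofold, check that overlapping ligand copies have occupancies of no more than 0.5, though an error there should affect the whole ligand.

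If it is damage, refine against the early frames, keeping the same free reflections. Failing that, use the full 1.3 Å set with the oxygen occupancies refined, report the damage, and keep the home structure as evidence for the intact compound. For another collection, use a fresh crystal at roughly a tenth of the dose, with several fast sweeps or a helical scan, and merge only the data recorded before the oxygens fade.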